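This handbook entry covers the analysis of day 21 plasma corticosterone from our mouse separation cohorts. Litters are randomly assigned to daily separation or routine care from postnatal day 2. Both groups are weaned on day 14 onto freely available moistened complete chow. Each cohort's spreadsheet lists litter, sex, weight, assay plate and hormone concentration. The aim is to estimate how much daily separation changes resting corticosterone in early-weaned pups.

Diet can distort this kind of comparison when separated pups live on incomplete recovery gel while controls keep nursing. Their higher corticosterone may then partly reflect malnutrition. Here, both groups are weaned on the same day onto the same complete food, so use the ordinary two-group analysis.

1. Check assay controls and sampling times, because plate drift, time of day and handling delays can shift the readings.

2. Average pups within each litter and sex, then average the sexes, because treatment was assigned to whole litters.

3. Plot the litter means and take logarithms if they are strongly skewed, so that a few high values do not dominate.

4. Compare groups with Welch's t test, which allows unequal variances. Report the difference, its 95% confidence interval and the number of litters.

5. Interpret the estimate as the effect of daily separation in early-weaned, chow-fed pups, since that is what was randomized. Report a small difference as it stands, because little or no resting rise is expected on chow.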